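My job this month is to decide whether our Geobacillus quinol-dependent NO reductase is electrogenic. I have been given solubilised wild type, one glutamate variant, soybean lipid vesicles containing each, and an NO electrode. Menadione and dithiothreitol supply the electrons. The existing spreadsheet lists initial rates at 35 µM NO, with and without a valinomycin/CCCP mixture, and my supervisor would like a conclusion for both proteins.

I need the respiratory control ratio, RCR = uncoupled rate / coupled rate, but the spreadsheet could understate it twice over. Valinomycin may inhibit the protein, and high NO may selectively slow the uncoupled vesicles.

First I will deal with the ionophores. If valinomycin removes about a third of the activity, a real ratio of 1.5 looks like 1, however good the replicates are. Such inhibition is documented for just one enzyme, so I need my own figures. In detergent, with our donor and working doses, I will test solvent, valinomycin, CCCP and the pair, calculating f = ionophore rate / solvent rate.

Next I will uncouple fresh liposomes with 10 µM CCCP alone, assuming its f is close to 1. Dividing the old ratios by f would be only approximate, since these compounds partition differently into micelles and bilayers.

Then I must stop using initial slopes. Above roughly 20 µM, NO itself can inhibit. I will run coupled and uncoupled samples separately until the NO is gone, find the activity peak, probably around 5–10 µM, and read both slopes at one concentration there.

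Could the donor be making the gradient? I will repeat with phenazine methosulfate/ascorbate, and run a cytochrome c-dependent NO reductase under matched conditions. Being non-electrogenic, it should not speed up.

To compare the variant with wild type, I will co-reconstitute each with an aa3-type oxidase and divide the NO RCR by the oxygen RCR. Otherwise a leaky batch could pass for a mutant defect. This only reports batch quality, as the two enzymes mostly occupy different vesicles.

If a ratio near 2 holds through all this, I can argue for electrogenicity, though not for pumping or a particular proton route. A ratio near 1 would fit either electroneutrality or a rate-limiting step that ignores the gradient, and I would then measure membrane potential directly.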